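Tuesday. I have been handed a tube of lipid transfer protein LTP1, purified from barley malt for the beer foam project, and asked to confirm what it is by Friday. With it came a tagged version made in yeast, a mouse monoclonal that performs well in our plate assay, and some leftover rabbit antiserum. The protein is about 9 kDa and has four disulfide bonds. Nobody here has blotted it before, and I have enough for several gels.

What catches my eye is that my only positive control comes from yeast, while the sample comes from malt. A monoclonal can recognize a recombinant under conditions where it misses the natural protein. Antibody 1C4 does this with roasted peanut Ara h 2, which can stay blank until reduced. So four disulfides and a good ELISA are no grounds for skipping DTT. That precedent is just one antibody, with no established mechanism, and others need intact disulfides. I have to try both ways.

I will make 4× buffer from 200 mM Tris at pH 6.8, 4% SDS, 40% glycerol and a trace of bromophenol blue, in one version with 300 mM DTT and one without. Each protein goes into each version, three volumes to one, so the reduced tubes end up at 75 mM DTT. All four tubes get 10 minutes at 95 °C.

Then I will run three matching gels at 2 µg per lane, leaving a gap between conditions because DTT diffuses. The first is for Coomassie, and the others go onto nitrocellulose. One membrane gets the monoclonal, starting at 1:1,000, then alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT. Those dilutions may need adjusting. The other gets the rabbit antiserum and an anti-rabbit secondary, since a reagent that sees several epitopes should care less about preparation.

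The malt lanes make the decision. Whichever buffer gives a monoclonal band there near 9 kDa becomes our protocol, and that band supports identity even if its partner lane is empty. The tagged control should sit a little higher. If stain and antiserum show protein where the monoclonal shows none, I will question epitope recognition before calling the preparation wrong or misfolded. Friday's report will not estimate malt versus yeast amounts from band darkness, because the antibody may see them unequally.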